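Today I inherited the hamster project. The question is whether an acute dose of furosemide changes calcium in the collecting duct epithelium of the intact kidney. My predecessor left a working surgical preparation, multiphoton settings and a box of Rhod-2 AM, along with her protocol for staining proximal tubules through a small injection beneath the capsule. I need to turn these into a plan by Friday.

Will her staining reach my cells? Probably not. In mice, that route leaves collecting ducts almost blank, and inhibiting anion transport does not help. I would be measuring empty cells. The evidence is only qualitative and I cannot assume it transfers to hamsters, so my first session is a loading test.

I'll micropuncture superficial distal tubules, recognised by the delayed arrival of a filtered green tracer, or the interstitium beside them. Neither is known to be better. Several slow infusions of 100–200 µM dye and 30 minutes for de-esterification are my starting conditions. Success means diffuse staining of branching, cobblestoned ducts, well above uninjected areas, with fluid still moving.

Then what counts as an effect? A threefold spike alone won't, since flowing ducts can produce those unprompted. I need equally long recordings before and after dosing at one frame per second, background-corrected and divided by the between-spike level. Each hamster contributes its change in average signal and spike frequency, judged against vehicle. Furosemide increases flow, which could itself raise calcium, so I'll log lumen diameter. Silent cells get a closing ATP challenge.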